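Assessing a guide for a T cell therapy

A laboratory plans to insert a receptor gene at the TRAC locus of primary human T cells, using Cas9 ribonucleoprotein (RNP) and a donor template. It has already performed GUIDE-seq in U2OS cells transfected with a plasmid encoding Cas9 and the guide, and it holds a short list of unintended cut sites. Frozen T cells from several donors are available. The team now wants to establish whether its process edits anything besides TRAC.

Expand the list with computationally predicted sites, and deep-sequence both kinds of candidate in the RNP-edited T cells. This choice matters most because targeted sequencing reveals editing only where primers have been placed.

The U2OS experiment looks like a worst case, since prolonged expression from a plasmid generally produces more unintended editing than a pulse of RNP. However, infrequent breaks can escape tagging, and the ranking of sites can change between systems, perhaps through differences in chromatin, repair or delivery. Every GUIDE-seq hit may therefore be at background in T cells while a site nominated only by prediction carries indels.

The procedure has five steps.

1. Run a genome-wide homology search with a tool such as COSMID. Begin with a limit of three mismatches across the 19 bases nearest the PAM.
2. Merge the output with the GUIDE-seq hits, which typically gives dozens of loci. Retain predictions that showed nothing in U2OS cells.
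3. Edit T cells with the nuclease, dose and delivery intended for treatment. Sequence the entire panel, aiming to resolve a few tenths of a percent or less, and use donor-matched controls to establish background at each locus.
4. Repeat weak positives in independent donors, using patient cells where available.
5. Where editing is confirmed, test high-fidelity Cas9 and measure those loci again. Verify that TRAC indels, receptor integration and viability are preserved. Shortening the guide may help at some sites and leave others unchanged.

The report should state how candidates were chosen, how many were tested with each nuclease, and the detection limit. Even the merged panel is not exhaustive, and short amplicons overlook large deletions and rearrangements.

The supporting evidence is narrow. It establishes neither how often sites are missed nor that prediction is the better discovery tool. Recording which list supplied each confirmed site shows what each contributed for the guide in hand.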